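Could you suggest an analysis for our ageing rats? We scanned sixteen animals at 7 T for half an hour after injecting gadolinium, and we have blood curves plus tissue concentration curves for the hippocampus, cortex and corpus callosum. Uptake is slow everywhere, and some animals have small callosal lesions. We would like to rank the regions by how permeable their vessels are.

Fit a Patlak line to each regional curve and keep both the slope (PS) and the intercept (plasma volume, vp). Ranking slopes alone would mix permeability with vessel surface, because richly vascularised cortex collects more gadolinium than callosum even through identical walls.

Plot PS against vp, looking for overlapping ranges and roughly straight, parallel trends. Then run `mmrm(PS ~ region + us(region | rat), data = d)`, followed by the same model with `+ vp`. Present vp by region, its coefficient and the two sets of contrasts with confidence intervals.

The first ranking describes leakage per tissue volume. Differences that persist in the second point towards permeability without establishing it. Those that disappear remain unresolved, since volume is an imperfect stand-in for surface. Your callosal lesions, for instance, might contain fewer, wider vessels with more plasma for each unit of wall, and adjustment could mask their leakiness.

Reports conflict on which way vp shifts in and around lesions, and human patterns may not carry over, so inspect this in your rats. Ranking permeability itself requires dividing PS by an independent surface estimate.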